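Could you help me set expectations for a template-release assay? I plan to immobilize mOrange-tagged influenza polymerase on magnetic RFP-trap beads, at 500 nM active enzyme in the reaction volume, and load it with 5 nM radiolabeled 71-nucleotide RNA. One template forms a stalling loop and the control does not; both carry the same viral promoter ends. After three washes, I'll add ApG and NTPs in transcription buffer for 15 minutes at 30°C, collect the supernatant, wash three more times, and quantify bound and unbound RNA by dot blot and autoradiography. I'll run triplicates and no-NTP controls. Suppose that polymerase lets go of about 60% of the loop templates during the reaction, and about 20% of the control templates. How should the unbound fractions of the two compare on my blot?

Let's start with what a bead release assay relies on. It works best when whatever leaves cannot get back on, as with a transcript that has left a polymerase needing a DNA promoter to start again. Our RNA lacks that property. A released template still carries the viral promoter ends, which influenza polymerase binds with roughly nanomolar affinity or better.

Now we count binding sites. With 500 nM active enzyme and at most 5 nM RNA, about 99% of the polymerase is empty. The washes remove free RNA but leave all that empty enzyme on the beads, right beside any template that comes off.

Would recapture be fast enough to matter? To preserve the difference, it would need to take longer than our 15 minutes. With a rough association rate of 100,000 to a million per molar per second, we get recapture in about 2 to 20 seconds. Even if immobilization slows that tenfold, most released RNA rebinds. At equilibrium, a dissociation constant of 1 to 10 nM leaves only about 0.2 to 2% free. Some templates might escape by staying paired with their product, but we can't count on that, and we would then be measuring duplex formation as much as release. The no-NTP control won't expose the problem, because released and recaptured RNA looks just like RNA that never left.

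So we should expect both unbound fractions to be low and similar, probably a few percent and near the no-NTP background, instead of 60% and 20%. To see the real difference, we should add a trap after loading and washing, together with ApG and NTPs: unlabeled promoter RNA in excess over the enzyme, say 5 µM. Cutting the polymerase toward the template concentration makes trapping easier. We then include trap without NTPs to measure displacement, and confirm that trap premixed with labeled template blocks its binding to fresh beads.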